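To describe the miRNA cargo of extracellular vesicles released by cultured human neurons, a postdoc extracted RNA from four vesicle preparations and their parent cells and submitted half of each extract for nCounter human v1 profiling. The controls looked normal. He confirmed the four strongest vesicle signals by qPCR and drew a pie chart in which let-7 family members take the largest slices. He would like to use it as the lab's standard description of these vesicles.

Before adopting the chart, he should find out whether a slice is missing. Neuronal origin makes miR-124 an obvious candidate, and the v1 assay can overlook it even when it is plentiful. Confirming strong signals cannot uncover a false negative. Support for this gap is limited and comes from cells, so the vesicles need their own test.

I recommend qPCR on the retained extracts for miR-124, any other expected miRNA near background, and at least two anchors measured well by both methods. He should check that the anchors' vesicle-to-cell differences agree across platforms.

If miR-124 is rare or already counted properly, no replacement is needed. If it was missed, each anchor supplies an estimate: its count, normalized to the positive controls, multiplied by 2^(anchor Cq − miR-124 Cq). He should average these within each preparation, overwrite the failed value and redraw every slice from the new total.

The legend should identify that slice as an approximate, qPCR-derived value, give the spread between anchors, and state whether the order of slices depends on the anchor chosen.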